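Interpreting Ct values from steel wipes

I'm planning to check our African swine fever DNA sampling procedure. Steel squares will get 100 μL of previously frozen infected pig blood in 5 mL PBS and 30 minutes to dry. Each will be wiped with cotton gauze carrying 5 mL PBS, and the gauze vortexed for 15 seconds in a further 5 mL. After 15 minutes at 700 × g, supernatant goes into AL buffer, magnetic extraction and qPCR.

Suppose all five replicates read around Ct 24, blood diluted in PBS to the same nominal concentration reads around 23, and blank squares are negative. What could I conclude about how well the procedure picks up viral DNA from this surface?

The straightforward reading is that the procedure recovers about half of the viral DNA. With an efficient PCR, each cycle represents a doubling, so Ct 24 against Ct 23 means roughly a twofold loss. This relies on your reference matching the full final wipe volume and being extracted the same way. Agreement among five replicates suggests that recovery is repeatable, and the negative blanks argue against contamination.

The step that could distort this is the spin. African swine fever virus associates with red cells, and anything that pellets is left out of the extraction, which would make the wipe look worse than it is. For that to matter, much of the virus would have to remain on intact cells or large debris. However, freezing and thawing will have lysed most of the red cells, and 700 × g for 15 minutes is far too gentle to sediment virions about 200 nm across, free DNA or most membrane fragments. It mainly removes fibres and coarse material.

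Your numbers also limit how much could be going missing. If the reference is not spun, then everything left on the steel, held in the gauze or lost in the pellet adds up to only about one cycle. Any pellet loss is already included in that figure, as it should be, since clarification is part of the procedure you are testing.

So the straightforward reading holds. Under these conditions and at this load, the procedure picks up viral DNA well and consistently, with an overall recovery of roughly 50%. Treat that percentage as approximate, because an uncertainty of half a cycle spans about 35–70%.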